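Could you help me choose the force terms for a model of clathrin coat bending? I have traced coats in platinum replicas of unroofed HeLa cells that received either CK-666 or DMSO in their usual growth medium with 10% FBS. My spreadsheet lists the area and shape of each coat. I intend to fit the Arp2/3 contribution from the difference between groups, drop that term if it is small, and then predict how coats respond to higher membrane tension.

Hold off on fitting, because your treated group probably does not represent coats without branched actin. Plenty survives CK-666 in 2–10% serum, so you could discard a term that matters.

First reopen the micrographs and calculate, for each group, the fraction of coats touching branched networks. Controls should have these networks, and most treated coats should lack them. Ignore unbranched filaments, which persist. If branches remain common, collect new data:

1. Keep attached cells in DMEM with 0.1% FBS for about 18 hours.
2. Apply 200 µM CK-666 for 4 hours in L-15 with 0.1% FBS, at 37°C without added CO₂.
3. Run identically starved cells with 0.2% DMSO, plus a reference in 10% FBS.
4. Unroof quickly in ice-cold buffer, fix immediately, and score branches again.

These times are working conditions supported by qualitative evidence, so let your scoring decide whether inhibition sufficed. Fit against the starved DMSO group, since starvation itself somewhat enlarges flat lattices and makes them more frequent. Restrict your predictions to the substrate-attached membrane.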